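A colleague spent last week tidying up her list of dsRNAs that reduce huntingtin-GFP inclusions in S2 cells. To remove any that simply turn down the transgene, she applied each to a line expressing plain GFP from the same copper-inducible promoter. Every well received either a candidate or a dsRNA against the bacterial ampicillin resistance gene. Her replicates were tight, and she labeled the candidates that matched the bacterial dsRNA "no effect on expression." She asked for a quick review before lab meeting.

Review: That label is premature. The bacterial dsRNA could lower GFP by silencing a fly gene through one short match, and matching candidates would then be lowering it just as much. Tight replicates cannot expose a shared error.

She should induce untreated cells, her control and an unrelated control dsRNA side by side, comparing per-cell GFP across independent runs. If all agree, her label stands. If only her control is dim, she should replace it and retest the candidates. Meanwhile, she can claim only that they match a dsRNA of untested neutrality.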